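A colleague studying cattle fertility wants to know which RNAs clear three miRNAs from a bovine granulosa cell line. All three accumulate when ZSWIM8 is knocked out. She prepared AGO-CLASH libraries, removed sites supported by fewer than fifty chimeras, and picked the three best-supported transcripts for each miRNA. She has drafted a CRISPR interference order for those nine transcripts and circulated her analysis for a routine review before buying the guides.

Chimeric reads are made when a miRNA and its bound target are ligated inside AGO. A plentiful transcript that ligates well can yield many reads while doing nothing to the miRNA's stability. Degradation usually requires extensive pairing to the miRNA's 3′ end, which counts do not measure. In a mammal, her cutoff may have discarded the very sites she wants, so she should rebuild the shortlist before ordering.

She should restore the low-count sites, lengthen each peak by about 10 nucleotides upstream, and predict its duplex. A site stays only if it has a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match and falls in either UTR or a noncoding RNA, even a mainly nuclear one. It must have no run of more than seven mismatches after the seed, and at least six uninterrupted pairs within the miRNA's last 13 nucleotides. The seed match and the 3′-pairing segment each need a positive vertebrate phyloP score, which may require mapping her coordinates to the human genome.

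The most important change is the sort. She should calculate the minimum free energy between each surviving site and the miRNA's 3′ region alone, for example with RNAhybrid, and put the most negative first. Reports from different labs disagree, and the approach may not transfer to cattle, so she should check that counterparts of known triggers rank well.

She can then screen about three expressed candidates per miRNA, requiring two guides to increase the miRNA without increasing its passenger. Each hit needs an endogenous site deletion, tested with and without ZSWIM8, because knockdown can act indirectly. If losing ZSWIM8 still raises the miRNA, she should combine deletions to seek another trigger.

She should expect most candidates to fail. If all do, she should consider redundancy, incomplete knockdown and cell-type differences before loosening the filters.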